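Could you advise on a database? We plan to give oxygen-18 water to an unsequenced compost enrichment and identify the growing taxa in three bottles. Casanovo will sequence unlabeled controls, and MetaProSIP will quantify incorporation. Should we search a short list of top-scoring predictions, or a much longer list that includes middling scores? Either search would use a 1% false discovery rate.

Consider what the extra entries will be doing. They all seek a share of something that does not grow with the list, and anything they win is denied to another entry. Chemists see this when a base added to assist a coupling consumes the reactive intermediate, leaving less for the intended partner. Removing the side product afterward does not restore the yield.

Your spectra are that intermediate. The longer list brings in wrong sequences with the same masses as real peptides, and because they were fitted to your data, they can outscore the truth and still pass error control. Growing taxa would lose labeled peptides that no later filter could return.

Take the short list, starting at a Casanovo score above 0.99. You will sacrifice some correct predictions, but can gain more correct labeled identifications by removing their rivals. Confirm the choice with full searches at a few cutoffs, counting labeled peptides that appear in at least two bottles and match plausible organisms.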